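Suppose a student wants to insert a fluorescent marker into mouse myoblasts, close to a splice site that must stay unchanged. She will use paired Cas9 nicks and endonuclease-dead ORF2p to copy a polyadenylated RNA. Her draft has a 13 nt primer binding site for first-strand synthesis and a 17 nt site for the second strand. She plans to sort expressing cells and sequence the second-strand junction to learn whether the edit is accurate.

Question 1: Would bright cells and clean reads settle the matter?

No. At AAVS1 in HEK293T cells, those lengths give a nearly clean second-strand junction, yet about half of first-strand junction reads contain indels, even in sorted cells. She would be examining only the better end.

Question 2: Which lengths should she begin with?

She should use 30 nt on both sides. At AAVS1, that raises clean first-strand reads to around 80% with little change in insertion rate, while 50 nt lowers the rate. Loci differ in accuracy, and the benefit in mouse myoblasts is not established, so she needs her own measurement.

Question 3: How should she decide whether to keep the design?

She should sequence the two junctions separately in independently edited pools, with gel cuts and analysis windows broad enough to keep insertions and deletions. For each end, she divides indel-free reads by total reads. Long reads across the insertion then check the payload. She keeps the design if both ends are clean enough for her splicing work and enough cells are edited.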